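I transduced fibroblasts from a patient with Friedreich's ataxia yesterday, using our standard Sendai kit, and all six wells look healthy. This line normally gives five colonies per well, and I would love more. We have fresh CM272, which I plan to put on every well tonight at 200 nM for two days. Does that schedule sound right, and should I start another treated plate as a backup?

The detail that matters is Sendai, which must keep replicating its RNA. CM272 activates interferon response genes, the likely reason it can wipe out colony formation when given after this vector. A treated backup would probably fail alongside the first plate. Leave all six wells untreated and expect your usual thirty or so colonies. To gain from the drug, start a separate episomal run and treat after transfection. This warning rests on little evidence, so if you want to check, use three spare wells per arm and follow vector RNA and viability for a week.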